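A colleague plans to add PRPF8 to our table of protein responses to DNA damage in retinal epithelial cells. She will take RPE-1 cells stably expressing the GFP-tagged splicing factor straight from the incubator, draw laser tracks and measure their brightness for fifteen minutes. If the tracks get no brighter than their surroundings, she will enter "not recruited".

That entry would need more support. Stable SNRPA1-GFP looks nearly unresponsive in U2OS until transcription or splicing is blocked, and the same might apply to her line. She should follow a flat result by comparing vehicle with one hour of 50 μM DRB or 100 nM spliceostatin A, using unchanged laser settings and a GFP-only control. A stripe confined to treated cells goes in the table as inhibitor-dependent. Failing that, she should verify damage with γH2AX and try higher, transient expression, entering "no detectable recruitment" only if that is also blank.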